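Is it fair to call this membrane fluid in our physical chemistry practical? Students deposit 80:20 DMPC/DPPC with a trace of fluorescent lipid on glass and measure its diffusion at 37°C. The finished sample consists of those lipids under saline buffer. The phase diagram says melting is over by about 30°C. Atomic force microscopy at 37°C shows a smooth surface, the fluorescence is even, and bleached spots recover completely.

Yes, it is. Extra caution is needed when a protein such as neutravidin is bound to anchor lipids just above their bilayer's melting range, because binding can apparently produce gel nanodomains without preventing recovery. Your sample contains only lipid and buffer, so the phase diagram applies, and you have already imaged the surface the students will measure.

Report it as fluid. Have them make a brief, uniform circular bleach of radius w, find the recovery half-time t, and calculate D = 0.224w²/t as usual.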